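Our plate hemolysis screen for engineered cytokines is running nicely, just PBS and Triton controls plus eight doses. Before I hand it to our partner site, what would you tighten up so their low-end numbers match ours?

I'd tighten the zero first. Washed cells can lyse in plain PBS, and added protein can protect them, so subtracting PBS may hide weak activity by different amounts at each site. Add bovine serum albumin (BSA) controls in your cytokine buffer, matched to each dose by molarity, and by mass too if sizes differ greatly. Calculate percent lysis as 100 × (sample − BSA) / (Triton − BSA), reporting PBS separately. If PBS and BSA agree, your existing numbers stand.

Next, specify the species, anticoagulant, blood age (ideally under three days), washes and final cell concentration, with a target absorbance for the diluted Triton control. Write down the incubation time, mixing, plate type, spin in g and transfer volume, for example 100 µL from 200 µL without touching the pellet.

Add a formulation buffer control matched to your top dose, because surfactant or altered tonicity can shift low readings. Also add a shared weak positive, such as melittin titrated to about 5 to 10% lysis, since controls can agree between sites while sensitivity differs.

Send single-use cytokine and BSA aliquots, a common calculation sheet and a frozen lysate dilution series covering about 0.5 to 10% lysis. Agree on the wavelength and acceptance limits, such as background under 2 to 3%, and report anything below the matched BSA mean plus three standard deviations as undetected. Confirm small positives by dose response and against a second inert protein, since a cytokine may simply protect less than albumin.

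Before real samples, run three matched plates at each site, using the same donor if possible. If the lysate readings disagree, look at the reader or pipetting. If only the weak positive disagrees, look at the cells and incubation.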